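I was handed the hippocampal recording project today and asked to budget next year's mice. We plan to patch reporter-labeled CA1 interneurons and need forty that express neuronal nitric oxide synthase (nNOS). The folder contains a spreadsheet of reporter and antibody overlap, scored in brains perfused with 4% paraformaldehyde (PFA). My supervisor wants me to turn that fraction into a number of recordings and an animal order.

The recordings needed equal 40 divided by the positive fraction, so everything hangs on that fraction. Ours comes from 4% tissue, where nNOS can be hidden from the antibody. If about half the positives are missing, I would order twice the mice we need.

Rescoring old slides won't fix that, and I can't trust a shorter 4% post-fix either. I need fresh tissue, briefly fixed in 1% PFA in 0.1 M phosphate buffer, pH 7.4. I'll skip perfusion, try blocks at 4°C for one, two and four hours, wash straight away, and take the shortest that holds morphology and reporter throughout. Those times are guesses and the expected gain is thinly supported, so I'll stain 4% blocks in parallel, using unstimulated animals for everything.

Pyramidal dendrites should light up too, which means checking each cell in thin confocal planes. For each mouse, I'll divide double-positive somata by all reporter somata. Cells with nNOS only in their processes will be missed, so my budget will err on the generous side. Then I'll divide the required recordings by our usual yield per mouse.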